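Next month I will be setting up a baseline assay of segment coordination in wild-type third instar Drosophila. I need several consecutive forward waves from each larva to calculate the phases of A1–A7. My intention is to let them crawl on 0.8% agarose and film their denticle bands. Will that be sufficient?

Yes, it will. Consecutive cycles are hard to obtain for backward crawling, which is so rare and brief that it is worth inducing with floss tied around the thorax. You want forward waves, and third instars spend about half their time making runs of those unprompted. Invert the dish, wait 30 s and record for 1–2 min at 30 frames per second. Track the spacing of bands A1–A8 during straight runs, then obtain phases from multitaper coherence with A7 at the dominant frequency. Proceed with untied larvae as you intended.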